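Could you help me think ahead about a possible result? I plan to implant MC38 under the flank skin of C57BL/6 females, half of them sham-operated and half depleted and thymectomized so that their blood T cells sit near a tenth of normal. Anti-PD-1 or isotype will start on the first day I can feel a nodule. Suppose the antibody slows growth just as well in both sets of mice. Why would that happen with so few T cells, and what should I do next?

Just-palpable MC38 tumors can respond to anti-PD-1 despite severe lymphopenia, hiding a deficit that can appear when advanced tumors receive chemoradiotherapy first. The surviving T cells may be enough for a tiny tumor, but that explanation is unproven.

Laboratories differ on whether larger tumors respond to the antibody alone, so pilot it against isotype in intact mice at several sizes, including 100–200 mm³. Compare your hosts at the largest size that responds, and try a harder setting if they still match. If advanced tumors resist even in controls, give chemoradiotherapy first and confine your conclusion to blockade after that treatment.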